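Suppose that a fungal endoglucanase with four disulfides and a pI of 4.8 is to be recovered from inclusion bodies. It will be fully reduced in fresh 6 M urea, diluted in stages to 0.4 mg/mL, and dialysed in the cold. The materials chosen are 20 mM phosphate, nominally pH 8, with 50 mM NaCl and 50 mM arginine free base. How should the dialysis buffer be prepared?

Incorrect disulfides inherited from the inclusion bodies need not concern us, since full reduction removes them.

The less obvious issue is that a basic additive is present in excess over a dilute buffer. An ingredient used in this way changes two things at once, and a benefit credited to its presence may partly belong to the pH it creates. Routine neutralisation keeps one contribution and removes the other.

Here arginine will carry the phosphate to about pH 10–10.5. For one disulfide-containing chitinase, that mixture permits refolding whereas the back-titrated buffer gives aggregates, probably because alkali increases charge repulsion and disulfide exchange. An acidic endoglucanase might respond similarly, in which case correcting the pH would waste protein and make arginine seem useless. This is only a suspicion, since many proteins refold well with arginine near pH 8.

The buffer should therefore be made so that the rise is preserved and its value tested. Bring the phosphate and salt to pH 8.0, dissolve 8.71 g/L arginine free base, and measure the pH cold without adjusting it. Titrate separate portions with HCl to pH 9 and 8. Dialyse a small bag against each for about 16 hours, followed by 6–12 hours in fresh buffer, and avoid longer exposure, which risks deamidation and disulfide damage. Compare turbidity at 340 nm, soluble protein and activity at a single assay pH. If alkalinity helps, the untitrated bag should yield the most total activity, and the main batch should then be refolded that way.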